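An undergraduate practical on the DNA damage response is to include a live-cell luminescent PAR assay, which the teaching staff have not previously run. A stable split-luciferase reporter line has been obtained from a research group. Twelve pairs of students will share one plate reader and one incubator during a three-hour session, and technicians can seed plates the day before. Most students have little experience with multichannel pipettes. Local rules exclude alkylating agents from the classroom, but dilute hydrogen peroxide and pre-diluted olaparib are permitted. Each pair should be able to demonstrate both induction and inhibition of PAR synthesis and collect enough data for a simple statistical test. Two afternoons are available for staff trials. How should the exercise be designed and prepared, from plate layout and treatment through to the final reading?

I would use an addition-only assay with four conditions: vehicle, peroxide, olaparib, and olaparib plus peroxide. Give each pair its own white 96-well plate with six wells per condition and three cell-free blanks, which is manageable with single-channel pipettes. Use inner wells and a printed map that spreads treatments across rows.

Technicians should seed about 15,000 cells per well the day before, including two spare plates. Shortly before class, they should replace the medium with 80 µL of HEPES-buffered, pyruvate-free medium containing substrate. For a firefly reporter, start with 150 µg/mL D-luciferin, but confirm the luciferase and substrate with the donating group.

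Students add 10 µL of 10x olaparib (1 µM final) or matched DMSO and incubate for 30 minutes. They then add 10 µL of 10x peroxide (initially 25 µM final) or medium and read after a fixed interval, provisionally 15 minutes. Supply color-coded tubes, with the peroxide diluted that day.

Allow 30 minutes for briefing and dye pipetting practice, then book six-minute reader slots from minute 80 to about 150. Each pair adds peroxide 15 minutes before its own slot, because the response changes with time. Use a saved program reading only the occupied wells at 0.5 to 1 second each. Running the challenge at room temperature avoids uneven cooling and incubator traffic.

On the first staff afternoon, follow vehicle and twofold steps from about 3 to 200 µM peroxide for 45 minutes at that temperature, with and without olaparib. These reporters can dim above roughly 50 µM, depending on the cells and luciferase, so the hundreds of micromolar used for blots can make a working line look dead. Choose a dose on the rising part of the dose curve with a steady signal, ideally at least twofold above vehicle. If it needs 30 minutes to develop, move the reader slots 15 minutes later. If induction is still weak, ask whether a PARG inhibitor is permitted. Use the second afternoon for a timed rehearsal with a novice, saving the results as backup data.

Students can subtract blanks, plot every point and run two planned Welch's t-tests, comparing peroxide with vehicle and with the combination. Their wells are technical replicates, so finish by pooling the class results with each plate as one replicate.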